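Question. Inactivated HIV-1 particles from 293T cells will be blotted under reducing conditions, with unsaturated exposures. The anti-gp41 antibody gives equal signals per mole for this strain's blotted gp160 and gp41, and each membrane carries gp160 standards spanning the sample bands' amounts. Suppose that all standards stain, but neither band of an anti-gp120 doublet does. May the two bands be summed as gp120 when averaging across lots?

Model answer. Saturation could distort a sum, but these exposures avoid it. The more interesting issue is that a band's identity rests on a probe's silence. That misleads when a probe recognises one form of its target and overlooks another. Anti-gp41 cocktails can do so, staining free gp41 while missing gp160 near 140 kDa, so that precursor is counted as gp120.

That error requires an antibody that fails to see the precursor at the amount loaded. This one responds equally to both forms, and detects comparable amounts of gp160 on the very same membrane. If either band were precursor, it would have stained.

The blank is therefore informative, and the ordinary assignment of both bands to gp120 stands. Subtract background from each anti-gp120 band, add the two intensities, and average across lots as planned, treating each independent lot as one replicate.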